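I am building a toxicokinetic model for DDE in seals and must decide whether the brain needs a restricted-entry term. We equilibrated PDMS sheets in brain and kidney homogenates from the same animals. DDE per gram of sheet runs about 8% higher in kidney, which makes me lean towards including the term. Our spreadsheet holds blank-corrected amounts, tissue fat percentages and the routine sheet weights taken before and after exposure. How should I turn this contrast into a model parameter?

First find out whether the contrast survives correction for absorbed lipid, which carries extra DDE into each extract. Kidney can load silicone with about twice as much lipid as brain does, despite containing less fat. Gains near 0.6% and 0.3% would by themselves raise your ratio by about 7%, nearly your whole signal.

1. For every sheet, divide its weight increase by its initial mass, m, to get f.
2. Convert its DDE amount, A, using C = A / [m(1 + Kf)]. Take DDE's lipid/PDMS partition coefficient for K, or 23 as an approximation.
3. Recompute the kidney-to-brain ratio for each seal, and estimate a confidence interval across seals.

A pooled f would cancel out of the ratio and leave the bias intact. Estimating f from fat percentages would make it worse.

If the interval includes one, these data give no clear support for restricted entry. Those typical gains are poorly established, so rely on your own weights, and inspect replicate agreement in brain, where scatter can rival the gain itself.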